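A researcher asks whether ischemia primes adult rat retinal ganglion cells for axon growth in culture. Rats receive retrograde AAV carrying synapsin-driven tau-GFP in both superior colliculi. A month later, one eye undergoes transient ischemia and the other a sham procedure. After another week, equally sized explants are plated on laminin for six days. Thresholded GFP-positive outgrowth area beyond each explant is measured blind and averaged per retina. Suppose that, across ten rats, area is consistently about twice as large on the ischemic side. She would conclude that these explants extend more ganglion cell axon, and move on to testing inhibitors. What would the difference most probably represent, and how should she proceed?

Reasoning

My first concern is whether the green area is really ganglion cell axon. Ischemia activates Müller glia and microglia, which can migrate out of explants and would inflate a general measure of outgrowth. Here, though, the label arrives retrogradely from the colliculi and is driven by a neuronal promoter, so glia should contribute very little. Engulfed fluorescent debris might add specks, but I would hardly expect it to double the area.

Could the eyes be unequally labelled? Both colliculi were injected a month before the insult, so uptake and transport preceded any damage. An uneven injection could favour one eye in one rat, but it should not favour the ischemic side consistently across ten. Ischemia also kills ganglion cells, which would leave fewer labelled cells to grow axons and work against the observed difference.

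Brightness matters too, because brighter axons cross a threshold more readily. I would worry more with a stress-responsive viral promoter such as CMV. With synapsin and established expression, I have no good reason to expect a large increase after injury. Looser bundling could enlarge the area somewhat, but nothing here points to it as the main effect. The paired sham, equal explant sizes, blinding and averaging per retina deal with the obvious sampling problems.

Finally, the biology is plausible. Adult ganglion cells grow poorly in culture without priming, and an earlier injury can induce a growth programme and trophic support from reactive glia. A week is a sensible interval for that. Area cannot distinguish more axons from longer ones, or a neuronal change from a more supportive explant, but her claim requires neither distinction.

I am fairly confident that the difference would represent a real increase in ganglion cell axon outgrowth from the ischemic explants. She should draw that conclusion and go ahead with the inhibitors as planned.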